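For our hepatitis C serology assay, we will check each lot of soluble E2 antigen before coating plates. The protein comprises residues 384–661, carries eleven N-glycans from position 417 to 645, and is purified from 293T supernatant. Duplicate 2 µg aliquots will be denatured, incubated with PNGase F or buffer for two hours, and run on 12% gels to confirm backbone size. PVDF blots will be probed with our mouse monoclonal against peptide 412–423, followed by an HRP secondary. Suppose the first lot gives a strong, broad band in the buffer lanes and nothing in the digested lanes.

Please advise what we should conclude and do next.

A blank digested lane does not show that the antigen is gone or faulty. The strong, broad band in buffer is what heavily glycosylated E2 should look like, and both aliquots had the same denaturation and incubation, so a protease in the lot is a poor explanation. Protease arriving with the enzyme is possible, though unlikely to erase 2 µg. The backbone of roughly 31 kDa should stay on a 12% gel and transfer normally, and SDS should keep it soluble.

However, PNGase F changes the sequence as well as removing sugar, because it converts each glycosylated asparagine to aspartate. Your antibody's peptide contains the site at 417 and ends on another at 423. Assuming the immunogen had the native sequence, the antibody was raised against asparagine at those positions, whereas the digested protein presents up to two new negative charges. The risk is that successful digestion destroys the epitope. I think this is the likeliest explanation, although the blot alone cannot separate it from physical loss, and repeating it with the same antibody would not help.

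Keep the lot and record its backbone size as unconfirmed. Rerun the digested and buffer aliquots on a Coomassie-stained gel, where 2 µg should be easy to see, with an enzyme-only lane because PNGase F runs nearby at about 35 kDa. If the smear collapses to a sharp band near 31 kDa plus any tag, coat plates with the untreated antigen and use the stained gel for future lots. Only if that band is also missing should you pursue degradation or precipitation.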